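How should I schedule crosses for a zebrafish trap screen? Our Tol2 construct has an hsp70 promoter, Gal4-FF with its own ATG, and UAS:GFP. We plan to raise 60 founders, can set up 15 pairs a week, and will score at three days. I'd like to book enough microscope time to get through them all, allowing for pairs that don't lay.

Best answer: A weakened activator in a trap gives me pause, since a schedule is useless if the positives are invisible. That trouble probably arises when the activator is made solely as a fusion at a trapped gene's native level. It is why Gal4-FF without a start codon can yield no lines, and why such vectors should default to Gal4-VP16.

Yours has its own ATG and is translated as a free protein, an arrangement in which Gal4-FF works well. Keep the construct. Book four weeks of crosses and two more for repeats, with the microscope reserved three days after each spawning, and house positive founders separately.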